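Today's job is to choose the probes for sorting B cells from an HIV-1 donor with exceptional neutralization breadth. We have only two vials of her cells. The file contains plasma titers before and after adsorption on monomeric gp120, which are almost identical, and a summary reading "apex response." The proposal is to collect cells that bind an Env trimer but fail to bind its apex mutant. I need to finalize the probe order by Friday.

That apex label rests entirely on activity surviving gp120 adsorption. A response to the N332 supersite can look just the same, in something like one of every two broad N332 plasmas. If hers is one, the cells I want would probably bind both proposed probes, and our gate would throw them away.

The vials stay frozen until I have mapped the plasma directly. I will take five sensitive pseudoviruses from assorted subtypes and compare each with its single and double supersite glycan knockouts. Removing just one glycan could miss antibodies that make do with another nearby. Mutants at 160, 166, 169 and 171 will test the apex claim itself.

For each pair I need wild-type ID50 over mutant ID50. If glycan removal lowers titers in four or more backgrounds, I will order a trimer with a supersite-knockout partner. If apex losses dominate in median size and frequency, the proposal stands. Mixed results call for both pairs.

Other groups do not always find this mismatch, so I should also compare the two assays across our previously mapped donors.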